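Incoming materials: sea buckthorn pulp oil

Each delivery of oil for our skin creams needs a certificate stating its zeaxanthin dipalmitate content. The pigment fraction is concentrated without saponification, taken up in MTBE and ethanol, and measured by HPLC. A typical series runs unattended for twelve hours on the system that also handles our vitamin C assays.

Without saponification, the pigment remains a very apolar diester, and the vitamin C program may have left the tray cold.

1. Reset the tray to 20 °C. Refrigeration can cost around a tenth of the diester signal per hour, apparently because it crystallizes even with MTBE present.
2. Prepare extracts with 0.1–0.2% butylated hydroxytoluene, which limits oxidation without cooling.
3. Before issuing certificates, confirm that hourly injections of the darkest extract stay constant for twelve hours. Oil may alter solubility, and the fruit's other esters each need checking.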